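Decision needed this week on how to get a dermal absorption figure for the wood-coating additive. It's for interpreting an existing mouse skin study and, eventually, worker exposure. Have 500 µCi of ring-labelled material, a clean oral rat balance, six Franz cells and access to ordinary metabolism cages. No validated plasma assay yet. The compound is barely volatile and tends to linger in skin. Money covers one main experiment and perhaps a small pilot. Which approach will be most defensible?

I'd run an in vivo mouse dermal mass balance based on OECD 427. It shows whether the skin residue eventually gets absorbed and needs no plasma assay.

1. Pilot two or three mice to check washing, recovery and a nonocclusive cover that prevents grooming. Borrow sealed flow-through cages and trap expired air in chilled isopropanol, then 1 N sodium hydroxide, two traps each. Mice may exhale ring label as CO₂ even when rats barely do, and missing it understates absorption. Drop the traps only if a full-length pilot, including your lowest dose, shows negligible exhalation.

2. Match the existing study's strain, sex, vehicle, dose per area and exposure time. About 5 µCi on 1 cm² per mouse leaves plenty of label.

3. Use four groups of four, terminating at washoff and about one, three and seven days later.

4. Count excreta, air traps, cage wash, covers, skin washes, tape strips, application site, blood and carcass, aiming for 90 to 110% recovery.

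5. Report absorption as excreta, exhaled label, cage wash, blood and carcass, with site skin shown separately. Include that residue as potentially absorbable unless the time course shows transfer has stopped.

Mouse skin is generally more permeable than human skin, so this also gives a conservative interim worker figure at comparable loading. Save the remaining label for matched human and mouse skin in your Franz cells under OECD 428.

If worker exposure becomes the priority, or the pilot covers fail, make that comparison the main experiment, using the actual coating on human skin from at least four donors. The skin residue will then be harder to interpret.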